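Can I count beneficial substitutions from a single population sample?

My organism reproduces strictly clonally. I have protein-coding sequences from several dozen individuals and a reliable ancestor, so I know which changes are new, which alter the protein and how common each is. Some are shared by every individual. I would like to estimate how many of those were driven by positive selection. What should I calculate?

Most people would run a McDonald–Kreitman calculation on variants at 15–75% derived frequency:

a = kA − kS × PA/(PS + 1).

The k terms are fixed differences and the P terms are polymorphisms in the window, with A for non-synonymous and S for synonymous.

That ratio must represent every non-adaptive fixation. In a clone, these include weakly deleterious mutations pulled along by sweeps. High-frequency polymorphisms carry their signal, so cutting at 75% tends to overestimate adaptation when such mutations are common. However, competing beneficial mutations also linger at high frequency, and including those lowers the estimate. Work out which case you have.

1. Tabulate pA(i) and pS(i), the numbers of variants found in exactly i sequences.
2. Split them into low (under 15%), medium (15–75%) and high (over 75%, unfixed) classes.
3. In each class, find R = ΣpA/(ΣpS + 1). Find WA and WS by averaging i × pA(i) and i × pS(i) over every i, including empty ones.
4. Calculate D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).
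5. Bootstrap whole sequences. Take percentile intervals for D1 and bias-corrected accelerated intervals for the others.
6. Choose the window.
   - Clearly positive D1 shows susceptibility to hitchhiking. If the 15–75% estimate is also positive, supporting sweeps, use all unfixed variants at or above 15%. The advantage is less certain if D3 is large too.
   - Near-zero D1, negative D2 and positive D3 indicate clonal interference. Stay with 15–75%.
   - Strongly negative D2 with zero or negative D3 indicates background selection, whatever D1 shows. Both windows may underestimate heavily. Consider asymptotic extrapolation, which corrects for deleterious but not beneficial polymorphisms.
7. Publish both estimates with their counts. An error of 0.05 in the ratio moves the answer by 0.05 × kS.

Support comes from simulations of short, fully linked sequences at constant population size, so it gives directions of bias rather than correction factors. Recombination, synonymous selection and demographic change are untested. Check your population's history, because a bottleneck might resemble clonal interference.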